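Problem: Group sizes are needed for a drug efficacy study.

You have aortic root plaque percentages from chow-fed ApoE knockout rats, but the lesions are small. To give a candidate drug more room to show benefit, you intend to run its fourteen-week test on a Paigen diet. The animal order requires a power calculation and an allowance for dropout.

Settle the diet before calculating numbers. At roughly 21% fat, 1.25% cholesterol and 0.5% cholic acid, dropout can be total within two weeks, with knockouts dying suddenly of apparent pulmonary edema. No allowance covers that, and months of tolerance in wild-type rats offer no reassurance. Either power the study from your chow data, or first confirm that a few knockouts survive at least four weeks on milder feed, with breathing checked twice a day. Evidence from different laboratories is mixed, so check attrition in your line before ordering.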